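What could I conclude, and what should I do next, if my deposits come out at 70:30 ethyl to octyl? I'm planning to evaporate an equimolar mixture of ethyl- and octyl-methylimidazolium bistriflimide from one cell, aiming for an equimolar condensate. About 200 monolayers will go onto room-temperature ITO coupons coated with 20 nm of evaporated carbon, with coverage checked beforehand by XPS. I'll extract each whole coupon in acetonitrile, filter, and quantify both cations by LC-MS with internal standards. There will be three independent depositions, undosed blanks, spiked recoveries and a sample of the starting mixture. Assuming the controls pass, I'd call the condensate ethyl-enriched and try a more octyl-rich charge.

A 70:30 result would make physical sense. These liquids evaporate mainly as neutral ion pairs, and the longer chain adds cohesion, so the ethyl salt should leave the cell more readily. An equimolar liquid need not give an equimolar vapour, and a volatility ratio a little above two is plausible.

What matters is whether anything between the cell and the detector could mimic that enrichment. Octyl chains favour the free surface, and the film may gather into droplets, either of which could distort a composition taken from XPS. But you are using XPS for coverage and dissolving the whole deposit for composition, so the arrangement of ions within it doesn't matter. Selective re-evaporation is negligible at room temperature, and would tend to remove ethyl anyway.

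Preferential retention of octyl on the carbon or filter would push the result in the direction you describe. However, turning 50:50 into 70:30 means losing about 57% of the octyl while keeping all the ethyl. A strongly bound layer or two out of 200 cannot account for that, both salts dissolve readily in acetonitrile, and a handling loss that large would show in your spiked recoveries. Unequal electrospray response or a weighing error would appear in the starting mixture, while the blanks cover background. Three depositions will show whether the result repeats.

With those controls passing, you could conclude that the condensate is ethyl-enriched under these conditions. Preferential evaporation is the likely cause, although the number is an effective enrichment for your apparatus rather than an equilibrium vapour pressure ratio.

That is enough to choose the next charge. The deposit's ethyl-to-octyl ratio would be about 2.3 times that of the liquid, so the liquid needs a ratio of about 0.43 to compensate. This assumes the factor changes little with composition, which is reasonable for such similar salts, and the next deposit will test it anyway.

Go ahead as planned, and if you get 70:30, call it ethyl-enriched and try 30:70 ethyl to octyl by moles at the same cell temperature.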